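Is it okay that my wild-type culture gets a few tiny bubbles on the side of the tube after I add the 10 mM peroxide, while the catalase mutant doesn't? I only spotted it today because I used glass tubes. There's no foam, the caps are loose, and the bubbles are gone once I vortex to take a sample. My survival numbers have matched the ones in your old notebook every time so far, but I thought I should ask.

Yes, that's exactly what should happen. The bubbles are oxygen, released as catalase in the wild type breaks down the peroxide, and the mutant doesn't bubble because it lacks that activity. At 10 mM, a few tiny bubbles without foam is normal, and they were probably always there but harder to see in plastic.

With your survival numbers matching too, there's nothing to change. Keep the caps loose and carry on sampling as you have been.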